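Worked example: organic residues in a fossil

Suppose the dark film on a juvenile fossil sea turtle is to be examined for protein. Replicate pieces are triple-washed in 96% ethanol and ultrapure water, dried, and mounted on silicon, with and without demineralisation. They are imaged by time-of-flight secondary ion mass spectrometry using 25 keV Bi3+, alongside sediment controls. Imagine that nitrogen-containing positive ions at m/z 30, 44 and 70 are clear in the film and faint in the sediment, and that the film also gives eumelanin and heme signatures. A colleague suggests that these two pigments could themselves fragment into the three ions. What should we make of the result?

The bismuth beam breaks molecules in the outermost surface into fragments that tend to reflect their parent structures. Amino acid residues readily form immonium ions, including CH4N+ at m/z 30 from glycine and other residues, C2H6N+ at 44 from alanine, and C4H8N+ at 70 from proline. All three are rich in hydrogen and form easily from nitrogen attached to saturated carbon.

The colleague's suggestion requires the pigments to yield these same fragments efficiently. Both contain nitrogen, but heme holds it in an aromatic porphyrin, and eumelanin holds it mainly in cross-linked indole units. These hydrogen-poor structures favour other products. Heme gives large iron-porphyrin fragments, while eumelanin gives carbon-rich ions such as the negative CnN series. Making C2H6N+ or C4H8N+ would require both breaking the rings and adding several hydrogens. A minor contribution is possible, especially at m/z 30, but the pigments are a poor explanation for clear signals from all three ions.

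The faint sediment signal argues against a general background from the matrix or preparation, and the washing reduces loose contaminants and free amino acids.

The reasonable reading is that the film contains protein-derived material, such as peptides or bound amino acid residues, alongside eumelanin and heme. These small fragments do not identify a particular protein or establish its age or intactness, but the presence of the pigments is no good reason to dismiss them.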